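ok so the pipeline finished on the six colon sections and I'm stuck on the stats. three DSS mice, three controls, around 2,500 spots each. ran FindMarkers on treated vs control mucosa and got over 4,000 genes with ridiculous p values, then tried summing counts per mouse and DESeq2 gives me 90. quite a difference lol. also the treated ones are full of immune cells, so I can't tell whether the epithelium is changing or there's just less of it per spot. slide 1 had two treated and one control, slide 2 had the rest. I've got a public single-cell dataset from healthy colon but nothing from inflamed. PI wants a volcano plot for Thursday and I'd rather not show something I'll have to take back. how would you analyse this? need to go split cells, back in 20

Go with the per-mouse DESeq2 result. FindMarkers treats thousands of spots as independent replicates when you have three mice per group, hence the ridiculous p values.

- Sum raw mucosal counts per mouse, filter low counts and fit `~ slide + condition`, since both slides carry both groups. Check the PCA for outliers.
- Repeat on epithelium-rich spots, selected identically across mice. Hits that persist are better candidates for epithelial change, though mixing remains.
- Use the healthy reference for broad cell proportions only, as it will miss neutrophils and inflamed states. Public DSS datasets would suit better.

For Thursday, show the pseudobulk volcano labelled "whole mucosa, n = 3 per group", alongside per-mouse epithelial and immune scores. Say that it reflects both composition and expression, and confirm key epithelial hits later by RNAscope or immunostaining.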